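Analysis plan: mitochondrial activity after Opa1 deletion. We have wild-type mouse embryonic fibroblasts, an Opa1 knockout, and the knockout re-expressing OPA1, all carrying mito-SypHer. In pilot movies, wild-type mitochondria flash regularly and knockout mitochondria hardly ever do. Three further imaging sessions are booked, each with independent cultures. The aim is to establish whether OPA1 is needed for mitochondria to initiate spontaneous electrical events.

Flash frequency equals depolarization frequency multiplied by coupling, the fraction of depolarizations that produce a flash. A knockout that rarely flashes may therefore depolarize normally, so we will measure both factors.

**Acquisition.** Cells in 20 nM TMRM will be imaged at 37°C, with SypHer (488 nm) and TMRM (561 nm) captured concurrently at least once per second. We will collect 60–200 depolarizations per line.

**Scoring.** Events will be identified in TMRM alone as sudden, reversible losses exceeding baseline noise, counting synchronous regions once. Only then will we consult SypHer, to confirm focus and look for a rise above noise starting within one frame.

**Endpoints.** Each cell will contribute depolarizations per minute and coupling, which is undefined if it has no events. Reduced frequency will indicate impaired initiation, and reduced coupling an impaired pH response. Both will be recalculated after re-expression, where rescue may be partial.

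**Validation.** Because results from other laboratories are mixed, we will verify wild-type coupling of about 90% or higher, along with cell health and adequate signal from both probes in every line.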